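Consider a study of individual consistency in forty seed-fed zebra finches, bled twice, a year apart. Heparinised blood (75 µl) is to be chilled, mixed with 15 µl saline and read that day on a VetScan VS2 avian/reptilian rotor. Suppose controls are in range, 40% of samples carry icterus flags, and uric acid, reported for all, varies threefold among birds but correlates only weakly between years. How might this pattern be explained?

Think about what a finch experiences before you bleed it. It eats in short bouts, digests quickly and converts surplus amino acids to uric acid, which its kidneys continually clear. It is then caught and waits without food or water. Its last meal, the time of day and handling can all shift plasma uric acid substantially within tens of minutes to hours, so each sample captures a passing state. Once in chilled blood, uric acid is fairly stable for the day, and your fixed dilution lowers values without changing their ranking.

The icterus flags might suggest optical interference. In a seed-fed finch, the yellow colour is probably dietary carotenoid, since birds make little bilirubin. To explain a threefold spread, it would have to cause very large errors. The analyser checks interference for each analyte and suppresses results beyond its limits, yet it reported uric acid for every sample. A major artefact is therefore unlikely, and comparing flagged with unflagged samples is an easy check.

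The likeliest explanation is real variation within birds that outweighs their stable differences, making a single uric acid measurement a poor marker of a lasting individual trait. Repeated samples at a fixed time of day, feeding interval and capture delay would show whether a smaller consistent component exists.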